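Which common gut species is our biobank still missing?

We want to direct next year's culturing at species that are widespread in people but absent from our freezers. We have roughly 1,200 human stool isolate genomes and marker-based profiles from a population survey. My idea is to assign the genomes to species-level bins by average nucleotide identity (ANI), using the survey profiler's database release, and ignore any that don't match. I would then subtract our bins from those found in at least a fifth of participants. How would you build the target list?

What stands out is that your "have" list would come from whole-genome similarity and your "want" list from marker genes. A marker-based profiler can consistently report human gut isolates of one ANI bin under another label, even when the releases match. You could spend months chasing a label that something in your freezer already produces. Ignoring unmatched genomes could create false gaps too.

Most labels do agree. The exceptions are known only from limited evidence with one MetaPhlAn4 database, with no established frequency, so translate your own holdings before subtracting.

1. Get tentative bins from FastANI, searching centroids or, failing that, representatives. Require the best hit to exceed 94% identity and 30% alignment. This is deliberately looser than 95% and can admit genomes 10–12% apart to one bin.

2. Generate synthetic reads, for instance with ART (`-ss HS25`), for all unmatched genomes and a random few from every bin you hold. Tenfold coverage of three to five per bin is a starting suggestion that has not been validated.

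3. Run each read set by itself through the survey's exact profiler version, database and settings.

4. Leave a bin alone if its own label comes back. Rename it if every tested member returns the same other label, bearing in mind that untested members might differ. If the answers conflict, try testing the whole bin, inspect for contamination and label the isolates singly.

5. Let unmatched genomes take the label they produce, and omit those that remain nameless. List separately any ANI-labelled isolates that the profiler cannot see in their own reads. Their abundance in the survey is unknown, so don't call them rare or absent.

The computing is modest beside a culturing campaign, although it hasn't been shown that this improves downstream choices. Also, a translated label tells you how an isolate would be reported, without proving that it belongs to that species, so flag any target removed on that basis.

Subtract the translated labels from the survey's common bins, and culture the remainder in order of prevalence.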